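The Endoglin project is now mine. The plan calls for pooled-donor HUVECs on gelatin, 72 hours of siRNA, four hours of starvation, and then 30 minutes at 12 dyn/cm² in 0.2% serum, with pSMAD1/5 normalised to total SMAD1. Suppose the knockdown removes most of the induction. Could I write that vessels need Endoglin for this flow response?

I'd be judging a supply aid while its supply is nearly cut off. Such a component can be decisive when every molecule counts and dispensable when there are plenty.

Endoglin helps capture BMP9, which comes from serum. Diluting 0.5–15 ng/mL five-hundredfold leaves 1–30 pg/mL, below the roughly 50 that half-activates its receptor. So my result would overstate the need, probably because of that shortage. In HUVECs kept in 20% serum, knockdown has no detectable effect at 30 minutes and actually increases pSMAD1/5 at 24 hours.

I could therefore write only that Endoglin supports the acute response in starved cells. To approach the vessel question, I'll make unstarved cells in 20% serum my main condition, static controls too, and collect at both times under 1 and 30 dyn/cm², ramping up for the long high-shear runs. The starved slides become a comparison, with BMP9 added back to some. If shortage is the reason, that should close the gap between knockdown and control.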